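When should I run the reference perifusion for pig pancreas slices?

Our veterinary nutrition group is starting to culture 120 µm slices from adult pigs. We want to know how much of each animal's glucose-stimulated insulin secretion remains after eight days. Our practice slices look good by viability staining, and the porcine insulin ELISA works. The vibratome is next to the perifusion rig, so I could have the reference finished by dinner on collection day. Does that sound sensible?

I would take the reference the following day. Human slices respond weakly to glucose just after cutting, even after the usual preincubation and flush, and do better after about a day in culture with good oxygenation. If pig tissue behaves similarly, you would be dividing your day-eight result by a temporarily depressed number and overstating how much function survived. A viability stain cannot rule this out, because living cells can still secrete poorly.

The human evidence is limited, and applying it to pigs is an extrapolation. For your first animals, assign neighboring slices alternately to collection-day and next-day runs. Use the human procedure as your starting point:

1. Let the slices recover for about 24 hours on gas-permeable perfluorocarbon dishes coated with collagen and fibronectin. Submerged inserts risk hypoxia in the middle of the tissue.
2. Allow no more than three slices in 1 mL per 35 mm dish. Keep them humidified at 30 °C in atmospheric oxygen, and feed every 8–12 hours.
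3. For medium, try BrainPhys with 5.5 mM final glucose, 2% insulin-free B27, GlutaMAX, glutamate, HEPES and antimicrobials. Restrain the digestive enzymes with soybean trypsin inhibitor (100 µg/mL), aprotinin (10 µg/mL) and chymostatin (10 µg/mL).
4. After recovery, shake the slices in 37 °C Krebs buffer containing 3 mM glucose for 60–90 minutes.
5. Put three or four in each chamber and flush with that buffer for 90 minutes at 100 µL/min.
6. Collect every minute through 3 mM glucose, 16.7 mM glucose, a return to low glucose and 30 mM KCl.
7. Divide each fraction's insulin by the basal mean, and compare the area under that curve with the same pig's day-eight area.

Before trusting a trace, look for a flat baseline and distinct glucose and KCl responses. Check absolute output as well, since leaky slices give low ratios.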